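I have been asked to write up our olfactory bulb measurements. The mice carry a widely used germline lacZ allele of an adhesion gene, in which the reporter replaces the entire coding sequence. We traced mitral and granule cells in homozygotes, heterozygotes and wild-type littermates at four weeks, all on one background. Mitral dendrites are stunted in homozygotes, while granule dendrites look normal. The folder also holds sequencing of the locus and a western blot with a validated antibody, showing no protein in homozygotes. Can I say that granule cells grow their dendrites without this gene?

Before calling a cell type spared, I should ask whether the mutant can still make the protein. That becomes a problem with gene traps, which usually leave the coding exons in place. Some transcripts can splice around the cassette and supply enough protein for one cell type while another fails badly. With such an allele, I would need a verified germline deletion before saying anything about necessity.

Our reporter replaces the entire coding sequence, so no splicing event could restore the protein. The sequencing and blot agree. This line already is a verified deletion, and there is no reason to breed another.

I will go ahead with the usual comparison. I will average dendritic length and branch number within each mouse, keep the three genotypes separate, and report differences from wild type with confidence intervals. If the granule cell intervals exclude a meaningful reduction, I will write that these cells reach normal dendritic length and branching by four weeks without the gene, whereas mitral cells require it.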